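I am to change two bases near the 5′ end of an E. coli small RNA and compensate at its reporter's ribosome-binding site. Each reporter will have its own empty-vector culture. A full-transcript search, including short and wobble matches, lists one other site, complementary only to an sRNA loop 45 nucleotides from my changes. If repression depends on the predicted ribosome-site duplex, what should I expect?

Shifted basal expression needn't worry me, since each reporter is compared with its own baseline.

I am making one alteration in a molecule with two possible contacts, and that can disable more than intended. When the same sRNA bases serve two sites, repairing one can leave repression broken and make real pairing look false.

But that requires shared bases. My other site uses a distant loop, which I leave unchanged, so my mutation mismatches just one duplex and my compensation restores it.

I'll build the usual single compensated reporter and test it and the wild type with both sRNAs. Dividing empty-vector activity by activity with sRNA, I expect stronger repression in the two matched combinations than in the two mismatched ones.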